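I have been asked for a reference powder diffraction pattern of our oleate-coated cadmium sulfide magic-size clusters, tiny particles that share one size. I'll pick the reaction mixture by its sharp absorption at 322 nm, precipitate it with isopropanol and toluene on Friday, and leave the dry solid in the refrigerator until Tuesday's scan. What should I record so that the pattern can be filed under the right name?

Friday's mixture cannot vouch for Tuesday's solid. With these clusters, this purification sometimes creates ordinary quantum dots, and cooling converts the 322 nm structure into one absorbing at 311 nm. Labs get differing results, so I'll test ours, comparing absorption spectra before purification and on freshly redispersed powder after drying, refrigeration and scanning. Growth at 311 nm means changing my storage. New absorption beyond 322 nm suggests dots, so I'd try faster drying, an unproven fix, or synthesize with phenylacetic acid, then recheck. I'll file the pattern only if the spectra agree.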